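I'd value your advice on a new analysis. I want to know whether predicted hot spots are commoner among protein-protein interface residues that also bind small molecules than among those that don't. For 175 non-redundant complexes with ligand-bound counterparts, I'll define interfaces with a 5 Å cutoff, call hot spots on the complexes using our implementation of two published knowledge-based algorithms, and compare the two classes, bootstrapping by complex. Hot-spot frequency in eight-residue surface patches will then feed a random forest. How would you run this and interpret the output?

Knowledge-based predictors apply fairly simple rules to features such as burial, contacts and conservation, so they are straightforward to reproduce. Could your version be less accurate than the originals? Perhaps slightly, but both classes are scored by the same code on the same complexes. Scattered miscalls would mostly shrink a difference and add noise to the forest's input, so I'd go ahead.

For each algorithm, report the hot-spot fraction in both classes and their difference, with a 95% interval from resampling whole complexes. An interval above zero means predicted hot spots are commoner among ligand-binding residues. Then cross-validate the forest by complex, keeping overlapping patches together, and see whether adding hot-spot frequency improves prediction.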